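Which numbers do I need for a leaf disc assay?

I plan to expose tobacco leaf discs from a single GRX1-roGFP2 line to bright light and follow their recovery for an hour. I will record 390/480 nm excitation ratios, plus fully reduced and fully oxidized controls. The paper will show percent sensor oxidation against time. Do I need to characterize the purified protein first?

No, your controls are enough. Titration matters for absolute millivolts or comparisons between constructs, because purified GRX1-roGFP2 titrates about 10 mV more negative than free roGFP2, a shift that may or may not hold in cells. You are reporting percent oxidation for one construct, which involves no midpoint.

Calculate OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], where R is your ratio, Rred and Rox come from the controls, and k is oxidized divided by reduced intensity at 480 nm. Multiply by 100 and plot it as planned.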